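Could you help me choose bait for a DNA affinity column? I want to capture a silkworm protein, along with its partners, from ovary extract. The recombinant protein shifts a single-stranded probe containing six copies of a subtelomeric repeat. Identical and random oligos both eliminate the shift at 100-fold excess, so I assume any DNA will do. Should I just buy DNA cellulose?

Hold the order, because you could be giving up a far more selective bait. A large excess lets weak ligands compete effectively, and your gel says nothing about the complementary strand. I can't predict whether a preference is hiding there, but I would find out as follows.

1. Obtain biotinylated versions of both individual strands, the annealed duplex, and scrambles preserving length and base composition. Add variants with fewer repeats in the same overall length.
2. Measure binding by surface plasmon resonance, with roughly 60 response units of each DNA. Begin with buffer and twofold protein steps across 50 to 800 nM, then adjust to bracket each Kd. Test any tag separately.
3. Obtain apparent Kd values from equilibrium responses using R = Rmax × P/(Kd + P), where P is protein concentration.
4. If one form clearly wins, use it as bait, with enough repeats to reach the plateau, and use its scramble for the control column.

If affinities are similar, generic DNA becomes a reasonable choice. Capture alone won't show where the protein sits in cells.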